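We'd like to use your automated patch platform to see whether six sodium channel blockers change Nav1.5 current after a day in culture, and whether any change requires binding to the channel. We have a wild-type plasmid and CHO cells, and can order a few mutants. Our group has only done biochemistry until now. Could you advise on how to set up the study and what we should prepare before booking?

Start with wild type and Y1767A, with F1760A as a second mutant. Both alter the local anesthetic site. F1760 dominates acute block, but mexiletine's day-long enhancement seems to depend more on Y1767, so F1760A alone could wrongly suggest binding is irrelevant. Other blockers may differ, so test both if possible. Make stable, preferably inducible, CHO lines, since the instrument can't select transfected cells. Allow about two months.

Book a pilot first to check seals, currents (ideally 1 to 5 nA), each mutant's gating, and acute block and washout for each compound. Residual block can hide an increase. A response lost in a mutant supports a binding requirement, though altered folding could also explain it.

Then compare 24 hours at three concentrations around each IC50 against matched vehicle on the same plate, aiming for 20 to 30 successful cells per condition on three separate days.

Bring mycoplasma-free, subconfluent cells and compound solubility and toxicity data, and confirm cell numbers with us beforehand. Your surface biotinylation skills, if you have them, would provide an independent trafficking check.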